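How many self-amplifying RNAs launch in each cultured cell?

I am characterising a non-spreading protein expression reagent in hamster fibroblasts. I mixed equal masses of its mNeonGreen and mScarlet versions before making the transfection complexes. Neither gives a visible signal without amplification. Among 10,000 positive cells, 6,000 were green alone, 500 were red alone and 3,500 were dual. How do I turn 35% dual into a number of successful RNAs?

You need all three categories, because 35% is compatible with many different answers. Equal masses control what goes into the complexes, but one RNA may launch far more readily. Your large excess of green-alone cells points that way.

If launches are independent and Poisson distributed, the chance that a red-positive cell lacks green is exp(−λg). Here that is 500/4,000, so λg = ln(8) = 2.08. Likewise, 6,000 of 9,500 green-positive cells lack red, giving λr = ln(9,500/6,000) = 0.46.

Add them to get λ = 2.54, of which red provides 18%. Among positive cells, the average is λ/(1 − exp(−λ)), or about 2.8 detectable launches. The equal-share conversion, 4 artanh(0.35), would give λ of only 1.46, because it mistakes a scarcity of red launches for a scarcity of launches overall.

Calculate this for each independent transfection and resample whole transfections for uncertainty. These counts cannot establish that the model suits your cells, so check co-delivery using non-amplifying reporter mRNAs and repeat across a tenfold dose range.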